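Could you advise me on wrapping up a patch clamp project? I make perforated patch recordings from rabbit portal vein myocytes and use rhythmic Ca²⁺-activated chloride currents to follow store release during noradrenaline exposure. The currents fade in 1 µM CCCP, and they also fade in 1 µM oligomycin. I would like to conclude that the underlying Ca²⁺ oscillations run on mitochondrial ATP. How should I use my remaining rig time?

Spend it on antioxidant controls, because oligomycin can silence oscillations through reactive oxygen species (ROS) and merely resemble CCCP. Record vehicle and each inhibitor with and without 10 µM MitoTEMPO, then compare 1 − after/before for current frequency, treating each rabbit as one replicate. Measure both total ROS and superoxide in spare cells. If ROS rise and only the oligomycin cells are protected, your shared ATP explanation is weakened. Should inhibition survive with ROS held down, measure ATP next. Not every lab sees this oxidative effect, so test it in your myocytes.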